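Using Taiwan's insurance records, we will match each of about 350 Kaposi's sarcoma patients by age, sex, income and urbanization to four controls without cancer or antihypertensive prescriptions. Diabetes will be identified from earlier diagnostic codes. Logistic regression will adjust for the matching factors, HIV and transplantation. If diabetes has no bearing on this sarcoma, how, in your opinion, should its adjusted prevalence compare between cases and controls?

Let's follow a person with diabetes from the insurance database into each column. If that person develops Kaposi's sarcoma, we keep them whatever medication they take. If they are a potential control, we drop them when they have an antihypertensive prescription. Hypertension is very common in diabetes, and ACE inhibitors and angiotensin receptor blockers are also prescribed for diabetic kidney disease. So we leave behind a large share of people with diabetes, on the control side only.

We can size that with rough, illustrative numbers. Within an older matched group, suppose 40% take antihypertensives, and diabetes affects 30% of those people and 10% of the rest. If diabetes is irrelevant to the sarcoma, our cases show the overall prevalence, 18%, while our controls show 10%. We have produced an odds ratio of about two through selection alone.

Now we carry those people into the regression. Age, sex, income, urbanization, HIV and transplantation won't restore the missing controls, because diabetes and antihypertensive use remain linked within those categories. We might also worry about omitted kidney disease, liver disease or hypertension as ordinary confounders. To rival this bias, they would need to be both common and strongly related to the sarcoma. End-stage renal disease is uncommon, and the others are unlikely to be strong enough causes. Simply adding them to the model would still leave us without any treated controls.

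We should therefore expect adjusted diabetes prevalence to be higher in cases even if diabetes has no effect, with an odds ratio of very roughly 1.5 to 2.5. To fix this, we should redraw controls without the antihypertensive exclusion, using the same index dates and diagnostic look-back as the cases. Failing that, we can apply the same exclusion to cases and rematch. Only then should we expect similar prevalence.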